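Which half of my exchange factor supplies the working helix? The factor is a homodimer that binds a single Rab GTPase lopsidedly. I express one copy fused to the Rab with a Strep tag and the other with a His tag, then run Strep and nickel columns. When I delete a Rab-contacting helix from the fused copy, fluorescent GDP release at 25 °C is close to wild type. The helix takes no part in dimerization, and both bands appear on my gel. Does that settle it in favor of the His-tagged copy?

It does so only if that mutant is still intact at 25 °C. Contacts with the Rab can stabilize the entire complex, so losing the helix can set the His-tagged copy loose after purification. Loose copies form wild-type homodimers, which may act on the Rab in trans and hide a serious defect. A denaturing gel would show both bands either way.

1. Prepare wild type, each single deletion and the double deletion. Add Rab alone and unfused Rab plus exchange factor as controls.
2. Compare early and late nickel fractions on a gel. Homodimers have two His tags and elute later, so a late surplus of that chain warns of reassortment. Keep only early fractions with equimolar chains.
3. Gel-filter cold and measure soon afterward. Chilling seems to limit dissociation, but clean material can come apart again.
4. Run every construct through size exclusion with multiangle light scattering at 25 °C, preferably in exchange buffer. This is the decisive step, and a sound wild type cannot stand in for a mutant. Search for free homodimer and species around twice the expected mass. Use measured masses, because floppy tails shift elution positions.
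5. Measure nucleotide binding, release and turnover. An intact fusion can exchange faster than separate proteins, so be suspicious if the mutant resembles the unfused wild-type mixture, or releases normally but turns over like the double deletion.
6. Assign roles using only single species of the right mass. For those, retained helix-dependent activity is (mutant rate − double-deletion rate)/(wild-type rate − double-deletion rate). Label other rates as coming from mixtures, including low ones, which may just reflect disassembly.

If the reciprocal mutant proves intact and active, the fused copy's helix is sufficient. Rescue in trans remains an inference even when you see dissociation. You can test its plausibility by titrating wild-type dimer into the double deletion.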